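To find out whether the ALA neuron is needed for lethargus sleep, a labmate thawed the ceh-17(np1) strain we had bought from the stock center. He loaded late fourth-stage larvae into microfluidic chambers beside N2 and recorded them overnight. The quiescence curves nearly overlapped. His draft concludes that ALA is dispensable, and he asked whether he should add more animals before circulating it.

Overlapping curves can arise when a mutation reduces sleep and something else in the strain offsets the loss. That is the known problem with this stock, which carries the X-linked nonsense allele fln-2(ot611) alongside np1. After outcrossing, ceh-17 mutants are less quiescent, with briefer sleep and longer stretches of movement, though lethargus lasts just as long. Additional animals would all share the same bias.

His effort belongs first in the genetics. He should type fln-2 by allele-specific PCR or sequencing in all strains, including N2 and the crossing males. He should then backcross to verified wild type and confirm that the recovered line is homozygous for np1 and free of ot611. That line, the original stock and wild type should be recorded side by side.

For scoring, he can subtract successive frames taken two seconds apart, counting a change under 1% of body size as quiescence. Still periods exceeding six seconds are sleep bouts, and everything else is motion. Chambers can themselves induce sleep, so he should validate the settings with awake larvae and paralyzed worms. The quiescent fraction is the number of quiescent frames over total frames per ten-minute window. He should also report lethargus length, bout durations and transition counts, and inspect movement outside lethargus for locomotor defects.

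Next, he should plot sleep bout duration against preceding motion duration and test the interaction with genotype in a mixed model that groups bouts by worm. The normal lengthening of sleep after prolonged movement is impaired in both ceh-17 backgrounds, so his current recordings may already reveal a defect.

A deficit seen only after outcrossing implicates a modifier, although fln-2 remains a candidate until reintroduced alone. Rescue or a second allele would tie the deficit to ceh-17. Any claim about ALA needs cell-specific ablation or activation, because SIA neurons also express the gene. At present, his draft can claim only similar totals in the tested strain.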